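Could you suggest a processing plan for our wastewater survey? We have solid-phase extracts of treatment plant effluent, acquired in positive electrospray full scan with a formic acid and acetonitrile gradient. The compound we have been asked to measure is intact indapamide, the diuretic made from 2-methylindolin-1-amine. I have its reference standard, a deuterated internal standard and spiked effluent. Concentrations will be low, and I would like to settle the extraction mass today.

A hasty method would see the aminoindoline ancestry, move the window down by two hydrogens and miss your drug. That shift of 2.01565 Da matters for easily oxidised amines such as free 2-methylindolin-1-amine, which can show up chiefly as [M+H−2H]⁺. You are measuring intact indapamide, in which that amino group is acylated, and it is measured normally as [M+H]⁺.

Use m/z 366.0674, with an opening tolerance of ±0.003 Da that you adjust to your instrument's mass accuracy. Confirm the ion and its retention time with the reference standard. In the effluent, accept peaks at that time, using the chlorine isotope signal at 368.0644 as support wherever it is strong enough.

Build the calibration from the area ratio of drug to deuterated standard. Then use the spiked effluent to assess recovery and set a quantification limit, since ion suppression can be substantial in wastewater. Include a procedural blank and check for carryover. If those controls pass, you can report an empty 366.0674 trace as indapamide not detected at your stated limit.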